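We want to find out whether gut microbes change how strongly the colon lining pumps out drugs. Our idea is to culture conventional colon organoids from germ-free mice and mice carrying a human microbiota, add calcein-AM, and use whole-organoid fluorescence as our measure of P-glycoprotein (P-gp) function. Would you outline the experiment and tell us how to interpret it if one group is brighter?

Report any difference as a difference in brightness, and keep it separate from claims about P-gp activity. Expect the colonized organoids to look brighter. That would normally suggest weaker pumping, yet colon tissue from colonized mice carries more P-gp, especially apically.

The dye lights up only after esterases cut it, so faster hydrolysis is one possible explanation. In addition, conventional organoids usually have their pumps facing a sealed lumen, so stronger efflux need not dim the whole structure.

Set up four conditions, with each group loaded with and without a saturating dose of a selective P-gp inhibitor. Image all four identically, then compare the gap between groups before and under inhibition. If the gap survives, something other than P-gp contributes. Brightening in both groups is not enough to validate the comparison.

For function, you could try inhibitor-sensitive rhodamine 123 transport across organoid-derived monolayers, adjusting the assay as needed. That substrate requires no activation.

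Until you have a functional measurement, say which organoids are brighter and leave the direction of any P-gp difference open.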